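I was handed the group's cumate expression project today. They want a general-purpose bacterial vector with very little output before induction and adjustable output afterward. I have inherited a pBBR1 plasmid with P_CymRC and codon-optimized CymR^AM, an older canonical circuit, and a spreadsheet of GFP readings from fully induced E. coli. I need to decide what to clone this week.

The spreadsheet only tells me that the switch turns on, and my job concerns the bottom and middle of the curve. Reusing CymR^AM is tempting, but its S110G and A171V substitutions bring higher basal expression and a narrower dosing window on this backbone.

My first task is therefore to revert both residues, to Ser110 and Ala171. Fixing only 171 would remove the larger contributor but leave the other. I'll leave the promoter, codon optimization and remaining cassette alone, since that combination, CymR^GV, should be tighter than even the old circuit.

Copy number or repressor abundance could change that order, so I'll put both parents beside it on the same backbone. Each gets a solvent control and a few micromolar through roughly 200 µM cumate, or more if needed to plateau. I'll subtract blanks from fluorescence and OD600, take their ratio, and record leak, maximum and graded width individually.

Then I need a western blot and an enzyme reporter checked against enzyme-free cells, since product can appear without a visible band. If that residual activity matters, I'll try a single integrated copy and measure again.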